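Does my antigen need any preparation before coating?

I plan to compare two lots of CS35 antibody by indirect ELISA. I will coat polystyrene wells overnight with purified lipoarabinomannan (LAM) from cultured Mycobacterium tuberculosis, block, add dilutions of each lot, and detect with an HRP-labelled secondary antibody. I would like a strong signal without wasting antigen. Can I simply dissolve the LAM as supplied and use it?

Use the LAM as supplied, and coat your plates just as you planned.

There is a similar assay in which preparation pays. When purified LAM in buffer is captured by CS35 and detected with A194-01, deacylating it with 0.25 N NaOH lowers the concentration needed for saturation about eight- to tenfold. Anyone running that sandwich with native material spends more antigen than necessary.

Your LAM, however, goes straight onto polystyrene, and in that format deacylation sharply reduces the CS35 signal. Base removes the fatty acids from the lipid anchor, and most likely the molecule then has trouble sticking to the plastic. Native LAM is the form that gives you the stronger reading.

Coat all the antigen wells from one solution, block, and run both antibody lots through the same dilution series on the same plate. Include wells without antigen and wells without primary antibody to measure background. Then compare the two titration curves, keeping the LAM native throughout.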